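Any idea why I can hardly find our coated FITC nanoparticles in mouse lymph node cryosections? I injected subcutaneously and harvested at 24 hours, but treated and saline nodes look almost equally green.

Your FITC signal is probably buried in autofluorescence. Lymph nodes glow in the green channel, particularly after aldehyde fixation, and by 24 hours many particles will be in acidic compartments where fluorescein is dim. Similar-looking nodes therefore don't yet mean delivery failed.

Start with your existing sections. Mount one in antifade at about pH 8.5, and image treated and saline nodes with identical settings in both green and red channels. Autofluorescent granules usually appear in both, whereas FITC is mainly green. Look in the subcapsular and medullary sinuses, where particles tend to collect. Spot some injection stock onto a saline section too, because if that is hard to see, the particles are too dim or the imaging settings are wrong. If yours are mesoporous silica with a coating containing polyethyleneimine, the coating itself can remove most of the FITC signal, so compare coated and bare particles at equal silica concentration.

The best rescue is an anti-fluorescein antibody detected with Alexa Fluor 647, which moves the signal away from most of the background. Include saline sections and an Fc block, and test it on the spotted control, since the coating may hide the dye. Spectral unmixing is a good alternative if your confocal supports it.

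The other main possibility is that few particles reached that node. Those around 10 to 100 nm drain best, while large, aggregated or strongly cationic ones mostly stay put. Section the injection site if you kept it, and check particle size in serum-containing medium. Confirm that you took the draining node, usually popliteal for footpad and inguinal for tail base or lower flank. Also incubate particles in serum for 24 hours at 37 °C and check the supernatant for lost dye.

Next time, I'd use a covalently attached far-red label, harvest at about 4 and 24 hours, and image the whole nodes before cutting. Fix for just 2 to 4 hours in 4% paraformaldehyde and sample sections throughout, since uptake is patchy. If microscopy stays ambiguous, flow cytometry of digested nodes is better at finding a small positive population.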